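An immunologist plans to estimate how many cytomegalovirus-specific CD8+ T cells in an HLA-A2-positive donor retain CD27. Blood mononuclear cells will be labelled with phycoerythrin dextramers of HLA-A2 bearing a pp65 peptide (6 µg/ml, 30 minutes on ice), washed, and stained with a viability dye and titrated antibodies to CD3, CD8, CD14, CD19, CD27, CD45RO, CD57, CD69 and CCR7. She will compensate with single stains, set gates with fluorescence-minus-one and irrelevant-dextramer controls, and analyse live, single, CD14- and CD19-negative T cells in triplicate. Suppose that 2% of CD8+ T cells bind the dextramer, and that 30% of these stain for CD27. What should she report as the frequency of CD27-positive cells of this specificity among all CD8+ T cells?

The obvious calculation is 30% of 2%, or 0.6% of CD8+ T cells.

Dextramers are large and are added first, so they might hinder the antibodies that follow. To lower this estimate, they would have to mask so much CD27 that positive cells fell below the gate. However, dextramers bind T cell receptors, with help from CD8, and any interference should mainly affect those molecules and the associated CD3. CD27 is a separate protein distributed over the membrane, and labelling on ice limits receptor clustering and internalisation. Even slight dimming would leave most positive cells clearly positive. Nor does a low CD27-positive fraction suggest masking, since cytomegalovirus-specific cells are often late-differentiated and have lost this marker.

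With spillover and non-specific binding covered by her controls, the simple calculation holds. She should report that CD27-positive cells specific for this HLA-A2–pp65 epitope make up 0.6% of CD8+ T cells, or about 6 in every 1,000.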